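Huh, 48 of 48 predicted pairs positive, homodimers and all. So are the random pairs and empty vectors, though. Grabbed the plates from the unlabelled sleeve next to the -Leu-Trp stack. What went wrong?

Most likely those were more -Leu-Trp plates. They select only for the two plasmids, so every diploid or cotransformant grows whether or not the proteins interact. With the empty vectors positive too, this run can't be scored, but your yeast are probably fine.

To check, streak the untransformed parent strain, an empty-vector pair and a known positive pair on a leftover mystery plate and on freshly made selective medium. After two to three days at 30 °C, compare them with these possibilities:

1. If the empty-vector pair grows well only on the mystery plate and the parent doesn't grow, the plates were probably -Leu-Trp. Just repeat on the correct medium.
2. If the parent grows on the mystery plate too, it is YPD or complete medium, and the fix is the same. Growth of the parent on fresh selective medium as well points to contamination, so restart from frozen stocks.
3. If the empty-vector growth is weak or hazy, the plates may be -Leu-Trp-His without enough 3-AT to suppress leaky HIS3 expression. Try 0, 1, 5, 10 and 25 mM, going higher for MaV203, and use the lowest level that stops the negatives. Add it after the agar cools to about 55 °C.
4. If the negatives grow only where the inoculum was thick, you carried over too many cells and nutrients. Resuspend in water to an OD600 of about 0.1 and spot 5 µl.

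You needn't wait for that check or retransform. Respot all 48 pairs and the controls from your -Leu-Trp masters onto fresh -Leu-Trp-His with your usual 3-AT, alongside -Leu-Trp as a growth control, and score at three to five days. Include each bait with empty prey to catch autoactivators. If background persists, use a second reporter, such as ADE2 or lacZ, if your strain has one.

Bin the rest of that sleeve afterwards, and stripe the edges of new plates with a colour code as you pour them.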